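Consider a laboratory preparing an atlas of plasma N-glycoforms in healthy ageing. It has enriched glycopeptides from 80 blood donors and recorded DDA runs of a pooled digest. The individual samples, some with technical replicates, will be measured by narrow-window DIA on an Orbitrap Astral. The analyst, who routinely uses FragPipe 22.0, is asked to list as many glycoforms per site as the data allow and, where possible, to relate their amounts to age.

A library search can find only what the library contains. In FragPipe 22.0, the default glyco-N-DIA workflow writes out only modifications bearing UniMod identifiers, so little more than half of the identified glycopeptides may survive. Because the loss occurs after identification, collecting more DDA data or searching more glycans cannot prevent it.

Narrow windows offer another route, since their spectra are usually simple enough to search without a library. The choice of software matters greatly. Byonic, which works out precursor mass and charge from MS1, can give about twice the matches of the default library. DIA-Umpire with MSFragger gives around a quarter of Byonic's yield, and MSFragger reading DIA as DDA gives almost none.

First, choose the precursor range from the DDA results. Reasonable starting conditions are m/z 955–1655, 3 Th windows, 4 ms injections and 30% normalized collision energy.

Second, submit the DIA spectra to Byonic with two precursors allowed per scan and precursor and fragment tolerances of 10 and 20 ppm. Control the false discovery rate at 1% in each run, and demand repeated detection wherever replicates exist.

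Third, test any library before quantifying donors. Search the DDA runs, export the library, and count unique peptide-glycan pairs on both sides. The exported count divided by the identified count is the retention. Calculate it overall and by composition, checking compositions with zero retention against the builder's UniMod table.

Fourth, attempt to restore these by extending the table or choosing a builder that accepts arbitrary masses. Neither remedy is established, so recount and follow the restored glycans into the quantitative results. If they remain absent, report the direct-search atlas and explain that only part was quantified.

Finally, inspect Y ions and monoisotopic assignments for notable glycoforms, since a confident peptide can carry a misassigned glycan. The yields above have limited support and other versions may export differently, so check both on your own replicates.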